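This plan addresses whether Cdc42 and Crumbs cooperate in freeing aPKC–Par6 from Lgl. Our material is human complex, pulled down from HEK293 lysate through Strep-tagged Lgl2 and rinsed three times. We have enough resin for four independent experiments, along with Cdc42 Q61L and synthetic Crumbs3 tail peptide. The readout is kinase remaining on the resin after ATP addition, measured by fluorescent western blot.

Every comparison will start from resin preloaded with Mg-ADP. Rinsed complex acts largely nucleotide-free, and ATP by itself would strip roughly four-fifths within minutes. That would conceal cooperation, because both regulators seem to act on the slow exit of ADP.

1. Incubate resin in 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4, and cool to 16 °C. Loading for 15 minutes without washout is our provisional choice.
2. Sample time zero. Add neither regulator, each singly, or both, using 1.4 µM Cdc42 with 100 µM GTPγS, and 100 µM peptide. Follow at once with 100 µM ATP.
3. Collect and wash resin at 2.5, 5, 10 and 15 minutes.
4. Express aPKC/Lgl2 relative to time zero, and compare initial release rates across the four conditions.

Controls will include regulators without ATP, and ATP alone on unloaded resin. Since pocket occupancy is only inferred, each preparation must show that loading suppresses ATP-only release. A persistent early drop will prompt longer loading or more ADP.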